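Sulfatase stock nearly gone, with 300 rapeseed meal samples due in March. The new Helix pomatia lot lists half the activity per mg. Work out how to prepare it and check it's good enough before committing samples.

Start with twice the powder per mL, provided both lots use the same unit definition. Listed activity is measured on an artificial substrate, so test it on glucosinolates.

- Purify a small portion by your usual method, and reserve the old stock for comparison.
- Run certified or well-characterised rapeseed in triplicate with old enzyme and with new at half, full and double the planned dose, including an enzyme blank.
- Accept a dose if totals and individual glucosinolates match within your normal repeatability and doubling adds nothing. Check absolute internal standard areas too, because ratios can hide incomplete desulfation.

If recovery falls with more enzyme, suspect contaminating glucosidase and purify further. Once it passes, prepare enough for 400 samples, recheck that batch and freeze single-run aliquots at minus 20 °C.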